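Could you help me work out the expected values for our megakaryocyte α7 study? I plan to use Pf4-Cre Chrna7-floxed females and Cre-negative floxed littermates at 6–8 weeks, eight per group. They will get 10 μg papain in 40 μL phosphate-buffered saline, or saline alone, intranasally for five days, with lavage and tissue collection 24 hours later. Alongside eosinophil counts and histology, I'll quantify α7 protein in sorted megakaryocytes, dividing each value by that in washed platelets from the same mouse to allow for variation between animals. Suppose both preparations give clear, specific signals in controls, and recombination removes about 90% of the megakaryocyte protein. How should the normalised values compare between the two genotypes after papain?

Platelets are fragments of megakaryocyte cytoplasm and inherit most of their protein from those cells. Pf4-Cre acts throughout development, so the deletion will deplete α7 in your denominator too.

If both fall by 90%, the knockout ratio is 0.1/0.1 relative to controls. The normalised values should therefore be roughly equal between genotypes, hiding a successful deletion, and knockout values will be noisy because both signals approach background. Papain will not remove this cancellation.

Instead, normalise each preparation to total protein or cell number and report them separately. Megakaryocyte α7 should then be about 10% of control. Because platelets also lose the receptor, any eosinophil difference could arise from either cell type.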